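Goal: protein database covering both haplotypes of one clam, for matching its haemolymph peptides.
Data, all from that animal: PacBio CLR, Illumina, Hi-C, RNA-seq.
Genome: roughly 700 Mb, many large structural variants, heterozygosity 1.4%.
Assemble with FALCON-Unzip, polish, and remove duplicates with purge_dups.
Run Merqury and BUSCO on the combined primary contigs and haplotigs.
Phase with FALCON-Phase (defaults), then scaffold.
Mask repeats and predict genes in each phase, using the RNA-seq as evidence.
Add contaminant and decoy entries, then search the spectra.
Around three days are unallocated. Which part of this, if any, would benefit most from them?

The search will register matches between spectra and proteins predicted from the two final phases. For that database to represent both haplotypes, each allele must be assembled, survive purging and phasing, and receive a gene model. Merqury and BUSCO, where you have placed them, describe the combined primary contigs and haplotigs. They can show that sequence was present before phasing, but you will annotate a different set of sequences.

Several possible weaknesses are already reasonably covered. CLR indels can break reading frames, but you have polishing, Illumina reads from the same animal and a Merqury accuracy estimate. Phase switches between distant blocks matter little, because a peptide matches whichever phase holds its allele. Gene prediction has RNA-seq support, and contaminants and decoys are included. Extra scaffolding effort would add few proteins.

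The unshown link is that FALCON-Phase passes on everything it receives. It places haplotigs against primary contigs and builds the phases from those pairings. Haplotigs that cannot be placed acceptably can be left out, and where no alternative is placed, both phases carry the primary sequence. With 1.4% heterozygosity and many large structural variants, that is a real risk, particularly for divergent haplotypes assembled as separate primary contigs and then reassigned by purge_dups. The outputs could both look full-sized and have good BUSCO scores while sharing one allele across substantial regions. Peptides unique to the missing allele would simply go unmatched, and haemolymph contains the sort of variable immune proteins that could be affected.

Give the three days to the phasing step and what it retains. Rerun Merqury on the two final phases together and compare it with the pre-phasing result, looking especially for heterozygous k-mers that have disappeared or now occur twice. If completeness is essentially unchanged, proceed as planned. If it falls, identify the omitted haplotigs, predict their genes with the same RNA-seq evidence, and add their distinct proteins to the database before generating decoys. They do not need a chromosomal position to be useful for peptide matching.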